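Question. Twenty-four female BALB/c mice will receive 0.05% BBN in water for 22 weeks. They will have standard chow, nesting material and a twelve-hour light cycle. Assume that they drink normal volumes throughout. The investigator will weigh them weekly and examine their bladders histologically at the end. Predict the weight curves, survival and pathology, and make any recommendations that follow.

Model answer. Refusal of treated water might ordinarily raise fears of dehydration, but intake here is normal.

More important is the reliance on one tissue at one late date. The site and speed of chemical carcinogenesis can depend jointly on strain and sex, so such a design can miss a lethal tumor altogether.

This investigator is likely to see falling weights, several deaths before week 20, and cancer in only 15–20% of bladders. Together, these would wrongly suggest a toxic but weakly carcinogenic treatment.

The likeliest cause of decline is invasive urothelial carcinoma of the renal pelvis or ureter. Upper tract cancer affects nearly 90% of evaluable BALB/c females under these conditions by 17–20 weeks, a predilection that remains unexplained. The experiment should end near week 17, with checks for hunching and hematuria accompanying the weighings from the first month. Both kidneys and both entire ureters should be sectioned along with every bladder, including those of mice that die early. Invasive upper tract tumors in the declining animals would support the attribution, while their absence would call for another explanation.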